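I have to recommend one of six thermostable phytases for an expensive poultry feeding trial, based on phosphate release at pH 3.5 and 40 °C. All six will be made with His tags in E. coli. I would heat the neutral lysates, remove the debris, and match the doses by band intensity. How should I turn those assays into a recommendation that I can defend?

First confirm that your matched doses stay dissolved. Thin evidence from an archaeal reductase shows that heat-enriched preparations can precipitate in acid, so your ranking is at risk.

Split each preparation, diluting equally into assay buffer and neutral buffer. Hold at 40 °C for the assay time, spin, compare supernatants and pellets by SDS-PAGE, and test the acidic supernatant on phytate. Keep heating for enzymes that remain soluble and active. For acid-only pelleting, try unheated affinity purification. If that preparation or the neutral control pellets, adjust pH, salt or concentration. Rank only preparations that pass.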